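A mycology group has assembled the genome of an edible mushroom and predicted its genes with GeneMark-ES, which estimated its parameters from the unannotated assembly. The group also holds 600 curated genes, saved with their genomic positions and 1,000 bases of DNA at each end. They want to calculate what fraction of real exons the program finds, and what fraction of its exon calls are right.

Begin with where a prediction comes from. A gene finder weighs coding models against noncoding ones, so its calls depend on the target sequence and whatever trained those models. When training uses excised curated genes, their flanks supply the intergenic examples. Flank length can then alter accuracy and should be chosen separately for each program.

Here, GeneMark-ES trained itself on the assembly. The curated records supplied no parameters, so changing their flanks would leave every prediction identical. Ordinary scoring is therefore sufficient.

Curation establishes the true structure between each gene's start and stop codons. Beyond them, an unmatched prediction might be a real gene, so restrict counting to those intervals. Let R be the number of curated exons there, P the number predicted, and C the number agreeing at both boundaries.

Of R real exons, C were found, which gives sensitivity C/R. Of P calls, C were right, which gives specificity C/P. All 600 genes can contribute, since none served as a labeled training example, and the saved records can stay as they are.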